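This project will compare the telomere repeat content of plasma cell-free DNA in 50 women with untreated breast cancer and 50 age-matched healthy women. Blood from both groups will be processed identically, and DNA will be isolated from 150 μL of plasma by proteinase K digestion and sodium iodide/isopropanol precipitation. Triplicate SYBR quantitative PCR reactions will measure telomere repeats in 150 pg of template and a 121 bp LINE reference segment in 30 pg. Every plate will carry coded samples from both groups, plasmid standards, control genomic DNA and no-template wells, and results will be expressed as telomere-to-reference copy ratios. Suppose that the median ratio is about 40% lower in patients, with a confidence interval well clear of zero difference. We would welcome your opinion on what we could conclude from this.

The natural reading is that plasma DNA from the patients contains less telomere sequence relative to the reference.

That would be undermined if the LINE signal tracked input unreliably. However, 30 pg is roughly nine haploid genomes, which supplies thousands of copies of such an abundant repeat, so sampling noise is small. Random variation would also widen the confidence interval without favouring either group. To explain the result, the reference would need to read about 1.7 times higher in patients with no matching rise in telomere signal. Fragment length does affect a 121 bp target, but better-preserved DNA would raise both signals, partly cancelling, while the shorter fragments typical of tumour DNA would tend to lower the LINE signal and push the ratio upwards. Identical processing and mixed, coded plates guard against handling bias.

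You can reasonably conclude that untreated breast cancer is associated with about 40% lower relative telomere content in plasma cell-free DNA. This is a group difference in circulating DNA, whose tissue of origin the assay does not identify.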